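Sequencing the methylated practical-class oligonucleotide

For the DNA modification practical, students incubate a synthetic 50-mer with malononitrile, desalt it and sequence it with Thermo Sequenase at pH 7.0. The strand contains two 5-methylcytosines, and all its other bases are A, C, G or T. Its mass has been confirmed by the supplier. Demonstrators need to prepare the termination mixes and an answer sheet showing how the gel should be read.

Each band in a dideoxy ladder forms when a terminator is inserted opposite its partner in the template. Malononitrile complicates this when it reacts with the aldehyde of 5-formylcytosine. At pH 7.0, the polymerase places A or G opposite that adduct and pauses after A, so such templates need reduced dATP and increased dGTP. The class strand carries 5-methylcytosine, which has no aldehyde and forms no such adduct. The routine procedure therefore applies.

1. Dispense the four usual termination mixes without altering their nucleotide ratios, since every base in this template pairs normally.
2. Have students anneal the primer to their desalted DNA. Desalting keeps leftover reagent and labelling buffer out of the enzyme reaction.
3. Extend for the standard period, because the polymerase copies 5-methylcytosine readily.
4. Load reactions made from untreated DNA alongside, so that students can see whether treatment changed anything. The ladders should match.
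5. Mark both methylated positions as template C on the answer sheet. They give bands in the ddGTP lane because methylation preserves pairing with G.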